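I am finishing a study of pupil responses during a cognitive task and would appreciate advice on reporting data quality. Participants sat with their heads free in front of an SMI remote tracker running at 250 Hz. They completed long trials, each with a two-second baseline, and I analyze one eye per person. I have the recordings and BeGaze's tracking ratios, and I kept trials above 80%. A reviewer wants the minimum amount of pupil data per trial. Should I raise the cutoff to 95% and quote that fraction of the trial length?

Both cutoffs rely on BeGaze's ratio, and that number does not treat blink-labeled samples as lost. Because SMI's detector seems to accept blinks of any length, an eye can vanish for tens of seconds with little effect on the score. Even at 98%, more than a third of that eye's data may be absent. Raising the cutoff cannot establish a minimum, so get it from the samples.

1. Keep 80% as a preliminary filter, then export unprocessed timestamps, pupil diameters and event labels for each eye.

2. In the eye you analyze, count the samples that show a positive diameter outside labeled blinks. Do this before filling gaps or smoothing. Calculate measured seconds as count/250 and coverage as measured seconds/full trial duration. This step matters most, and the two eyes may give quite different answers.

3. Look up the longest blink per trial. Ordinary blinks take a few tenths of a second, so dropping trials with one beyond 5,000 ms is lenient. Review coverage too, as many smaller losses can escape that rule.

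4. Accept a baseline only if it holds 200 or more valid samples and no blink longer than 500 ms. A poor baseline spoils the entire corrected trial.

5. Cut a 100 ms margin on either side of every blink, do your remaining cleaning, and recount for usable seconds.

6. Make a scatterplot of coverage against the ratio. Where they diverge, overlay blink labels on both eyes' traces. Genuine blinks are short and shared, while prolonged or one-sided gaps suggest dropouts.

7. Give the reviewer the median and minimum measured and usable seconds among retained trials, with exclusions listed by rule.

Blink and baseline screening could together cost a third or more of your trials. The evidence is narrow, however, and clean recordings may differ from the ratio only by normal blinking. Let your own distributions guide the final thresholds.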